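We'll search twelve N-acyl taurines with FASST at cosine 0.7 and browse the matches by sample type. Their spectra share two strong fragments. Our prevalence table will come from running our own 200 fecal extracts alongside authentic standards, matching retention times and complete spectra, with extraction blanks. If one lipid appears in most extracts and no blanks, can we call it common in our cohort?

A rapid search followed by a count makes me ask where the count originates. Scores based on simplified records probably miss contradictory details, so a tally of FASST hits can be badly inflated unless each is rescored on its raw spectrum.

For that to affect you, those scores would have to decide which samples are positive. None enters your table, since every positive comes from your own measurement against a standard.

So yes, go ahead, with no repository rescoring. Count the extracts meeting your identification criteria, state those criteria, and report that lipid as common in this cohort, giving the number positive out of 200.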